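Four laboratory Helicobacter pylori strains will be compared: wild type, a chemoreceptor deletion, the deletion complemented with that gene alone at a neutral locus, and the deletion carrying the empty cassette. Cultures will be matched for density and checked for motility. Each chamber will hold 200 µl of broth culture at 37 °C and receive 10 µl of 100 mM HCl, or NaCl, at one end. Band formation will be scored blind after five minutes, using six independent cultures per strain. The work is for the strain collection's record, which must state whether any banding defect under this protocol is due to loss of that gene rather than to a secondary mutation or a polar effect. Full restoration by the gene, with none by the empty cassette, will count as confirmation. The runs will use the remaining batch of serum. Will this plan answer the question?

The deletion strain could differ from wild type in three relevant ways: it lacks the receptor, it may have disturbed neighboring genes, and it may have picked up a mutation during construction. Supplying the gene alone at a neutral locus repairs only the first. A polar effect or secondary mutation would remain in the complemented strain, so full restoration would be hard to explain by either. Could the insertion or its selection marker restore banding instead? The empty cassette strain tests exactly that.

H. pylori can lose motility during passage, and a culture that swims poorly would fail to band whatever its receptors. Here motility is checked and density matched, while six independent cultures make one odd culture unlikely to decide the result. Blind scoring protects a visual judgment from expectation, and the NaCl chambers show whether adding liquid or chloride produces a band by itself.

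The serum deserves a thought because it can contribute buffering and urea, both of which affect the acid gradient these bacteria experience. The acid amounts to about 5 mM once mixed, and is much stronger near the point of addition, so the medium could influence where and how clearly a band forms. However, all four strains get the same batch, so it cannot supply a false rescue to just one. If it abolished the response altogether, the wild type would fail visibly. Another batch might change the size of the defect, but the record asks for its cause under this protocol, and testing more serum would not sharpen that attribution.

Partial rescue would be harder to interpret, since expression at a new locus may differ from normal. The stated criterion already declines to count that as confirmation. I cannot know beforehand whether a defect will appear, but I am confident that one fully restored by the gene, and untouched by the empty cassette, can be assigned to loss of that gene. I would run the plan as written with the remaining serum.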